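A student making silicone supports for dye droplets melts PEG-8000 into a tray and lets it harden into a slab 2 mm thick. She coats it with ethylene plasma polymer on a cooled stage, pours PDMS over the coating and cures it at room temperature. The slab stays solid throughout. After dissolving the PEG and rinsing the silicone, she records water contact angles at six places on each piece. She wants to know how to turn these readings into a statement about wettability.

Each angle reflects whatever surface survived casting, and survival depends on support. On liquid PEG, a skin with wrinkle height H reaches about H/2 downward. Resting on the floor therefore requires a depth below H/2, which probably explains why 20–30 μm works while more than roughly 50 μm leaves bare silicone.

Here the PEG stays solid, so the liquid depth is zero and the coating is supported everywhere. The slab's 2 mm thickness never enters that condition. She should average each piece's angles as usual and report their spread, with lower angles meaning better wetting.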